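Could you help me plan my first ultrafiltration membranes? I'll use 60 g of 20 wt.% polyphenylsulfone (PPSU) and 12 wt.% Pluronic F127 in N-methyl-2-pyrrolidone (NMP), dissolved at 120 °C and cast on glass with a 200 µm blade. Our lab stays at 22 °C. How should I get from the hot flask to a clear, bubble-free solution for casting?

Start with the fact that you are putting two polymers, both concentrated, into one solvent. We expect heat to help things dissolve, but some such mixtures separate as they warm. Their single-phase region lies on the cold side, so every extra hour of heating holds them away from it.

Your mixture is known to behave this way. With that much F127, it is two-phase from 20 °C to about 200 °C, where NMP boils. You could try one clearing temperature after another, see haze at all of them, and throw out a usable recipe.

Get the heating over with, and then clear it with cold. Stir vigorously for about 5 hours at 120 °C, and degas the closed flask for about 12 hours at 60 °C. Cool it, expecting cloudiness, and gently remix any layers. Then chill it, sealed, to about −16 °C. No hold time is established, so try overnight, and don't worry if it gels.

Give it a few hours to reach room temperature, unopened and unheated. It should be transparent and flow without lumps; if it is hazy, chill it for longer. Cast promptly with room-temperature glass and blade, because it stays clear only through being slow to separate again.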